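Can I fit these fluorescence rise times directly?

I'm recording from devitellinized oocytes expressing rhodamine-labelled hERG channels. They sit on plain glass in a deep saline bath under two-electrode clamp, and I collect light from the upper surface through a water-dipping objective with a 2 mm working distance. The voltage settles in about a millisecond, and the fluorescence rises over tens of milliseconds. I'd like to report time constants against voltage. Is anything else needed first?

Best answer: Yes, you can fit them in the usual way.

A peeled oocyte on glass does cause trouble when the light comes from its underside, as in TIRF. That membrane can seal against the coverslip, forcing its charging current through an extremely thin film of saline. Its voltage then trails the command even though the electrodes look fine. In that arrangement, you would hold it off the glass with a hydrated layer of high-molecular-weight polyethylenimine.

You are collecting from the upper surface, however, with millimetres of saline between the membrane and the lens. Current reaches that region freely, so the measured voltage is a good guide to what your labelled channels experience. Coating the chamber floor would not speed up the membrane you are watching.

Average repeated sweeps, correct for bleaching and express the signal as ΔF/F. Exclude the brief settling period, then fit F(t) = F∞ + A exp(−t/τ), adding a second exponential only if the residuals require it. Report your filter setting and clamp settling time alongside the results.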